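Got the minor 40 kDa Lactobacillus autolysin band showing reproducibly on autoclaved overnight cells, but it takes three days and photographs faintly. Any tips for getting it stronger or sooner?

I'd change the substrate first. Cells of the same strain harvested in early to mid-exponential phase are often easier to digest than overnight ones. Boil them in 4% SDS for 20 to 30 minutes, wash thoroughly in water, and cast at about 0.1% rather than the usual 0.2%, so there is less to clear. If that isn't enough, try stripping wall polymers with 10% TCA overnight at 4°C, keeping an untreated comparison because some autolysins need them for binding. If you can get a less cross-linked derivative of your strain, such as a penicillin-binding protein mutant, its autoclaved cells may clear with fewer cuts. That is uncertain in Lactobacillus, so compare with parent cells prepared the same way.

Next, get more enzyme into the lane. Extract washed cells with 5 M LiCl for 30 minutes on ice, then desalt and concentrate about tenfold. Also compare boiling your sample with 10 minutes at 37°C in sample buffer.

To speed refolding, use a 0.75 mm gel and give it two 30 minute water washes before the Triton buffer. Cut replicate lanes into strips and compare pH 5, 6 and 7 at 37°C, then try the best with 5 mM calcium or magnesium, or 1 mM DTT. Keep one strip under your current conditions as the reference.

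For the picture, stain with 0.1% methylene blue in 0.01% KOH, destain in water and scan in transmission. The red channel gives the best contrast against blue. If strong neighbouring bands spread into yours, run a 10% gel further to give it some room.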